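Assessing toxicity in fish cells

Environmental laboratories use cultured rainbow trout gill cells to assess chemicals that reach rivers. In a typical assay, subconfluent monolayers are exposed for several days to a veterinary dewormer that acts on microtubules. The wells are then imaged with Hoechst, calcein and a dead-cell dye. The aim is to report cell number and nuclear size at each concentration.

Count whole cells from calcein first, and then ask what nucleus each contains. Chemicals that disturb mitosis can fragment nuclei, and some treatments leave cells with no Hoechst signal even though they exclude the dead-cell dye. Software that starts from nuclei counts the former repeatedly and omits the latter, distorting both cell loss and nuclear damage.

Draw body outlines without nuclear seeds, keep thin or protruding cells, and add those labeled dead. Report inseparable patches by number and size. Find DNA in a separate pass that preserves small fragments, and allocate each piece to the surrounding outline. An outline with no DNA signal stays in the table, with nuclear size missing.

Each well should yield a cell total and the proportions of that total with fragmented and undetectable nuclei. Present nuclear size together with those proportions, and validate the totals by blinded manual counting. Confirm apparently absent nuclei with a different DNA stain after fixation.

Evidence for signal loss is narrow and may not extend to fish cells or this chemical. If pilot overlays show one nucleus in nearly every body at all exposures, ordinary nuclear segmentation suffices.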